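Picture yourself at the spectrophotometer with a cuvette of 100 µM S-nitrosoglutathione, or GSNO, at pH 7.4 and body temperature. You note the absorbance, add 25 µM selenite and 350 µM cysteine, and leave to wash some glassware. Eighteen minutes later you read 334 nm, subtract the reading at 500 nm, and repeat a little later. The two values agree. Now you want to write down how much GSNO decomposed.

That selenite concentration, alongside a thiol, should catch your eye. From about 10 µM upward, with cysteine, GSNO can vanish in roughly five minutes. Secondary products then drive absorbance back up until it settles, and your subtraction leaves some of their signal behind. A completed reaction can look half done.

So repeat it, taking spectra every 30 seconds. Plot A334 − A500, find the bottom of the dip, and divide the drop by the starting value. If the curve rebounds, call that fraction a lower bound, and check whether the 334 nm band disappeared.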